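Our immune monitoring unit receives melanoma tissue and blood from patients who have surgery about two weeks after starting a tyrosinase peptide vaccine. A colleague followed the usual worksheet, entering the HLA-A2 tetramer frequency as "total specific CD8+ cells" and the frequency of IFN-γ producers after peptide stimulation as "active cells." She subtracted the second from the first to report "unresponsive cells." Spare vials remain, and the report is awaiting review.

I would remove the "total" and "unresponsive" entries. The subtraction works only if the producers are a subset of the binders, and these assays have different thresholds. Tetramer staining depends on receptor density and affinity, either of which may be low in tumor-infiltrating cells recently primed against a self protein. Several hours with excess peptide can still make such cells weakly positive for IFN-γ. The difference could therefore be zero or negative even when the cells are badly impaired.

I recommend the following work on the spare vials.

1. Divide each tumor and matched blood sample. Stain one portion with tetramer without stimulation. Give the other about 1 µg/mL peptide for five hours, adding brefeldin A at one hour. Note that surgical tissue carries some blood.
2. Draw gates that include CD3-low and CD8-low responders, subtract each assay's background, and display the frequencies next to each other.
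3. Divide the tetramer percentage by the IFN-γ percentage. A result below one in tumor and close to one in blood suggests missed binders in the tumor. Do not turn it upside down to obtain an active fraction.
4. Test tenfold peptide dilutions, confirm that responses level off, and normalize each to its sample's top dose. A tumor curve that sits lower at intermediate doses shows reduced functional avidity.
5. Compare IFN-γ intensity, TNF-α coproduction and CD107a exposure among producers. Blood is the available reference, but it may itself be partly impaired.
6. Expose some blood cells to the tumor digestion procedure to check for artifacts, and measure surface receptor on unstimulated cells. The ratio alone cannot distinguish low density from low affinity.

The concern comes from limited mouse evidence, and its mechanism is inferred. Patients with long-exhausted or high-affinity cells may show the opposite ordering, so examine each pair without applying a correction factor. The report should state that both assays can miss cells.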